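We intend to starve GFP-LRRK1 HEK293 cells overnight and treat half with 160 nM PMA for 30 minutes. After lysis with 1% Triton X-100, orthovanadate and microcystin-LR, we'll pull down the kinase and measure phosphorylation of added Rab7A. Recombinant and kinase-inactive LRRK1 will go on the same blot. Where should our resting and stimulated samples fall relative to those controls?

Their positions will reflect both what happened in the cells and what happened during purification. An enzyme assayed after extraction shows only the activity that survived, and its abundance won't tell you how much that is. Here, any loss would push your samples towards the inactive control, suggesting that resting LRRK1 is practically switched off.

With 1% Triton, expect good recovery but basal activity well below the recombinant benchmark. Why is uncertain. PMA should normally give about a sevenfold rise, but a baseline near background makes that ratio unreliable. Replace Triton with 0.3% CHAPS or 1% digitonin, which retain more activity, and omit it from the washes. Keep one matched Triton dish to learn the size of the loss. Triton remains the better extractant for cellular Rab7A blots, where the other two yield about half the signal.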